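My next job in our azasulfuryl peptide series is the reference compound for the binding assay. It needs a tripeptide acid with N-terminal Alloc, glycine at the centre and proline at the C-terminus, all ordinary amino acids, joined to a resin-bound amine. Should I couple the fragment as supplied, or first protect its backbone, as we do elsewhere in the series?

Whenever I activate a whole fragment, I should ask what else in it could react, since a second susceptible group can divert material into a product that passes for mine. Our azasulfurylglycine fragments can lose two residues this way and attach only the first. That failure depends on a sulfonyl-bound hydrazide nitrogen bearing hydrogen, probably because it becomes deprotonated, and it is why we put Fmoc there.

The reference fragment has plain glycine in that position. It contains neither a sulfonyl group nor a hydrazide, so the nitrogen that we would protect does not exist.

I will use it as supplied, with acid, DIC and HOBt at 1.25 equivalents each in DMF overnight. After the routine coupling check, I will cap with acetic anhydride, remove Alloc and extend the chain.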